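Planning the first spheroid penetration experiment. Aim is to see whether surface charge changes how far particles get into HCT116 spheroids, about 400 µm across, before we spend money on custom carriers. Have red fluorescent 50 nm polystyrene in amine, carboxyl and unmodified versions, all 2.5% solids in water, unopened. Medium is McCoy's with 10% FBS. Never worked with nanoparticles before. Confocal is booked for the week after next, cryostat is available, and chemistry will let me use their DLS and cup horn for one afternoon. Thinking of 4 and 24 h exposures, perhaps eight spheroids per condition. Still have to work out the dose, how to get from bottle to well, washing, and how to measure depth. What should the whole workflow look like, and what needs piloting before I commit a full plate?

Pilot with three spheroids per particle, and measure depth on cryosections, since confocal signal fades within about 100 µm in intact spheroids. Seed now at 500, 1,000 and 2,000 cells per well in ultra-low attachment round-bottom plates, and see which reaches 400 µm in four days.

Use the chemistry afternoon to check size in water and complete medium, comparing vortexing alone with a few minutes of cooled sonication. Sonication in medium can aggregate amine beads even when it suits the other two, which could mimic a charge effect on penetration. For each bead, choose the gentlest treatment giving one main peak near the bead size and a polydispersity index around 0.2 or lower. Bring samples preincubated for 4 and 24 h, as amine beads can also cluster with time, plus a medium blank. Measure zeta potential in 10 mM NaCl if possible, since unmodified polystyrene is usually negative too.

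Your stocks are 25 mg/mL. Vortex, dilute to 2 mg/mL in sterile water, and sonicate only if the DLS shows it helps. Then add to complete medium at twice the final dose, vortex and immediately replace half of each well. Pilot 10, 25 and 100 µg/mL for 24 h, checking viability because amine beads can be toxic.

Wash three times in PBS using wide-bore tips, fix in 4% paraformaldehyde for an hour, sink in 30% sucrose and freeze in OCT. Cut 10 µm sections, add DAPI and mount in aqueous medium, as solvents leach the dye.

On the widest sections, plot intensity against distance from the edge, subtracting untreated background and correcting for each bead's brightness. Then run eight per condition at the highest dose that all three tolerate.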